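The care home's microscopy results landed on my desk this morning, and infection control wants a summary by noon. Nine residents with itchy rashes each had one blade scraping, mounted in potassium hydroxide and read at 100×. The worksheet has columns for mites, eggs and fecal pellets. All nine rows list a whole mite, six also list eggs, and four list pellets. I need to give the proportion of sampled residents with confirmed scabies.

Could those three columns have cost us a diagnosis? That happens when a slide holds only cut mite parts or hatched shells, and the reader passes over them and calls it negative. Here, though, every slide had a whole mite. There are no negatives to reconsider, and extra categories could not change anyone's result.

I'll do the ordinary division, positives over those examined, and report that microscopy confirmed scabies in nine of nine sampled residents, or 100%. The worksheet is sufficient, so the summary can go out without any rereading.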